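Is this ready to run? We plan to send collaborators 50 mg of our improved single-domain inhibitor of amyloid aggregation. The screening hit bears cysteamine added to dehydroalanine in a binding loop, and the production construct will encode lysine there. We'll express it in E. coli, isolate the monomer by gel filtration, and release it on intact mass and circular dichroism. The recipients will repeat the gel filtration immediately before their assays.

Most people would ask about antibody clumps forming in transit and distorting the kinetics, but the final gel filtration takes care of those.

My concern is that you are changing how the active molecule is made, with no test of its function afterwards. Checks of composition and overall fold can pass while a local feature created by the old process goes missing.

The hit contains both D and L residues at the modified position, whereas your shipment will contain only L. That difference, or a small change in loop conformation, may be why lysine can fail to match a cysteamine adduct even after the same treatment. The evidence is narrow and the cause unsettled, but your collaborators could receive an "improved" antibody that is no better than the parent, or worse.

So it isn't ready yet. Put the parent, adduct, lysine variant and chemically treated lysine variant into one dilution series. Fit unseeded curves for the combined rate constants involving primary and secondary nucleation, and isolate elongation with about 30% preformed seeds. Release the lysine protein only if its dose response and mechanism agree with the hit's. Until then, plan to ship modified cysteine precursor, assaying each batch for inhibition.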